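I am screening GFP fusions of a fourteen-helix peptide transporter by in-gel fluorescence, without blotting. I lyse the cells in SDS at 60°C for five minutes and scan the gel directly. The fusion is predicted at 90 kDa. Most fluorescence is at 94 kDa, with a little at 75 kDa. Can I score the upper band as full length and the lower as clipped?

Please hold off, because the lower band may be your intact monomer. Membrane helices and folded GFP both tend to run fast, while warm SDS extraction can turn most of a transporter into a sharp aggregate roughly 25% higher. Extract membranes from the same cells overnight at 4°C in 1% dodecyl maltoside, clarify, and leave in reducing SDS buffer overnight at room temperature. Scan this beside your usual sample. If fluorescence moves into the lower band, the upper was probably aggregate. If it stays unchanged, the upper may be real.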